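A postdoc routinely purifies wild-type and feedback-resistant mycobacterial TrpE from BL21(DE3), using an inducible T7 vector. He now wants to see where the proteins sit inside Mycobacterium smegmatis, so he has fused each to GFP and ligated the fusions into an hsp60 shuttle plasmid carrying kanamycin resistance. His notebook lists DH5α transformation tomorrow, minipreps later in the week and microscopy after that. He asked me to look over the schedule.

His T7 experience is misleading, because those genes stay largely repressed until induction. Under hsp60 they are expressed continuously in E. coli. Resistant TrpE can then block cloning entirely while the wild type clones normally, probably by depleting chorismate or overproducing anthranilate. He should not expect rich plates or the absent partner subunit to shield DH5α.

I would replace tomorrow's step with direct electroporation of M. smegmatis, as soon as competent cells are ready. He should desalt the variant ligations, pulse most of each (0.2 cm gap, 2.5 kV, 25 µF, 1,000 Ω), and spread the full recovery on 25 µg/mL kanamycin. After three to five days, he can screen across a vector-insert junction, then digest and sequence amplicons covering the promoter and fusion. Passing plasmids back through E. coli would recreate the obstacle. Fluorescence does not prove enzyme activity, so he should also look for reduced fluoro-anthranilate sensitivity without tryptophan.

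Little evidence exists, and tagged proteins may behave differently. Comparing leftover wild-type and variant ligations in DH5α would indicate whether his fusions are affected.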